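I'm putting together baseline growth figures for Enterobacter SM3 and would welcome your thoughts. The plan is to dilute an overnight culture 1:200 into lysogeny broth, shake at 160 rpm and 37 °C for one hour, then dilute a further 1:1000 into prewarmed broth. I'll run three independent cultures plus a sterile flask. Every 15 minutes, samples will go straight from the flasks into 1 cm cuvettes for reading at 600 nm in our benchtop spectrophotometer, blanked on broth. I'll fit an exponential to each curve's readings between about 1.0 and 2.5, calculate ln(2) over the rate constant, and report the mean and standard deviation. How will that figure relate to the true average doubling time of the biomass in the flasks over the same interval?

Your calculation needs the reading to be proportional to biomass, so I'm looking at that window of 1.0 to 2.5. In a typical benchtop instrument with a 1 cm cuvette, proportionality holds only to roughly 0.5. In denser suspensions, light scattered out of the beam increasingly gets scattered back towards the detector, so each addition of biomass raises the reading less. Your samples are undiluted, and the whole fit lies in that region. While the reading rises 2.5-fold, biomass will rise by more. If it really rose fourfold, for illustration, you would count 1.3 doublings where there were two, making the doubling time about 50% too long. The actual size depends on your instrument, but blanking won't remove the error, and all three cultures will share it, however tight the standard deviation.

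I'd dilute samples in broth to read below about 0.4 and multiply back. For a baseline exponential rate, I'd also fit earlier, around 0.05 to 0.3, before growth slows. As planned, your figure will overestimate the true doubling time over that interval.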